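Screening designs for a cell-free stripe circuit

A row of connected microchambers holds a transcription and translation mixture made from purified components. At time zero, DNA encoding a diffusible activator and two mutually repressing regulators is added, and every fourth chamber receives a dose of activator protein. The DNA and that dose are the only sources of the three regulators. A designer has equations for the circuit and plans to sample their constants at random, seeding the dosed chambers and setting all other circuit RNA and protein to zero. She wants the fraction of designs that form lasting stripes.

A hasty screen that preloaded the repressors would misstate the success rate by giving the circuit protection it never has. Solving for a background steady state in each parameter set is appropriate when regulators are expressed before the simulated period, as ci and ptc are in the fly embryo. Zeroing those invents a delay in repression. Here, however, the DNA arrives at time zero, so the repressors really must accumulate from nothing. A design that loses that race has a real defect. Keep the zeros, seed the dosed chambers, and score the stripes as planned.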